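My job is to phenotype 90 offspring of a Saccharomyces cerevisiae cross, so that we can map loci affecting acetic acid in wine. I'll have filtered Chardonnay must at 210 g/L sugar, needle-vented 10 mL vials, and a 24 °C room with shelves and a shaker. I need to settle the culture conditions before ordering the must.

My instinct is to use little liquid and mix it well. But these vessels are tiny and open to the room through a needle, so both choices also affect how much air the cells encounter. Wherever metabolism responds to gas supply, small differences in that supply can turn into differences between supposedly identical cultures.

For mapping, that would be environmental variance burying the weaker loci. Worse, the loci I did find might concern the response to aeration, and I would present them as explaining behaviour in a cellar.

Shaking these vials can indeed worsen repeatability, probably through oxygen uptake, and acetic acid can have a coefficient of variation (CV) above 25%. I couldn't apply a simple correction, either. The acid tends to fall in a shaken 5 mL fill, yet at 3 mL it can climb far beyond wine levels, along with acetaldehyde. Average CO2 curves wouldn't alert me.

So I'll order enough for 5 mL per vial and use the shelves, since that is the most repeatable setup tested. Experience elsewhere is mixed, so I'll first run both parents and two offspring, six vials each, static and shaken. I'll average each trait's within-strain CVs, total them separately for kinetics and metabolites, and commit the cross to static vials if their totals are lowest.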